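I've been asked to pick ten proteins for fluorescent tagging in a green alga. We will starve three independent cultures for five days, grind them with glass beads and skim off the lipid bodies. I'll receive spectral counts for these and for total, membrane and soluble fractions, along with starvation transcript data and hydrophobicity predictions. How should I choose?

Sporadic identifications are the obvious worry, but three independent cultures let me require detection in each, with at least two peptides.

What gives me pause is how easily I could turn each column into a veto. A veto assumes that all true cases share a trait, and those without it vanish before anyone looks. People studying membrane complexes lose real subunits by requiring each partner to pull down the other, when capture often works only one way, possibly because a tag is hidden.

My equivalent would be requiring enrichment. I couldn't have deduced this, but in crude algal preparations a real, plentiful coat protein can be unenriched against every control. Perhaps contaminants reduce its share of the droplets while shed coat raises its share elsewhere. I could reject my best candidates, or declare good material spoiled.

So I'll divide counts by protein length, normalise within each sample and average the replicates. The top 10% qualify on abundance alone. After removing obvious contaminants, I'll work downward, using enrichment to break near ties but keeping a few abundant, unenriched proteins. Induction won't promote a scarce protein, and a missing hydrophobic anchor won't demote a plentiful one. The evidence is slim, so each fusion gets checked against a neutral lipid stain. I'll accept the preparation if droplets are intact and the known coat protein is abundant, and base no cutoff on its ratio.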